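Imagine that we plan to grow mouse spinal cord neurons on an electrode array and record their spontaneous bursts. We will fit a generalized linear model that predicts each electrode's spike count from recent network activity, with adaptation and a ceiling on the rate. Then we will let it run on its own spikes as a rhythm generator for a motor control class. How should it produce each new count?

Use negative-binomial counts for both fitting and simulation, and hand the class that sampler and its shape r along with the parameters. In saturating models of bursting cortical cultures, this extra noise cuts bursts short. Swap in Poisson draws and you get frequent, prolonged bursts. Refit under Poisson and bursting becomes very sparse. Whether spinal cultures follow suit isn't established. So if the classroom software requires Poisson, run one fitted model freely with each sampler over several seeds, detecting bursts identically. If durations or intervals differ beyond the seed-to-seed spread, keep the negative-binomial sampler.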